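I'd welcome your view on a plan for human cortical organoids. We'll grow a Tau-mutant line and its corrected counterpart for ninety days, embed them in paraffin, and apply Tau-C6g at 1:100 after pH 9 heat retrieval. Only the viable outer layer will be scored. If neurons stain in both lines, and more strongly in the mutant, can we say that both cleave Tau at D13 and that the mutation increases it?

Most people would ask about antibody sticking to the necrotic core, but you aren't scoring that region.

My concern is that location and intensity are your only clues to what has been detected. Neither identifies a protein. If an antibody has another binding partner, that partner contributes to the stain, and it too may differ between samples.

Your protocol makes Tau-C6g label mouse brain with no epitope for it, so staining there cannot demonstrate D13 cleavage. Its staining of Alzheimer brain can also survive preadsorption with cleaved Tau. The evidence is limited and the other target is unknown, so for organoids this is a suspicion. Still, you could be describing both a baseline and an increase that have nothing to do with cleavage.

To test the stain, process Tau-knockout organoids, which should be blank, and check that preadsorption removes the signal. I'd base the conclusion on a denaturing western, though. Freeze some organoids and load about 20 µg of lysate per lane. Prepare a standard from 200 ng of recombinant human Tau and 330 ng of active Caspase-6, incubated at 37°C for one and four hours. Look for a band at Tau's size that is missing from knockout lysate and undigested Tau, then compare the lines relative to total Tau.

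Should only the standard show up, leave the matter undecided. Tau-C6g can miss cleaved Tau extracted from brain, and organoid Tau might escape it too.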